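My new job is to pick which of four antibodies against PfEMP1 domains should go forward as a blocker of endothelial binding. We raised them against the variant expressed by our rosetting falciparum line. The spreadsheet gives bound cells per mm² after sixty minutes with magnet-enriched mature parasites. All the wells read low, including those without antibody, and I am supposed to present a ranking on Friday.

I can't rank blockers until untreated parasites bind. Purified mature cells aggregate with each other, while intact rosettes probably mask the adhesin. I'll therefore coculture unpurified rings with endothelium overnight, without heparin, so contact precedes rosetting. Because they hold weakly, I'll let unbound cells drop from an inverted slide in warm, bicarbonate-free RPMI for 30 minutes. Labs report mixed success, so I must first verify binding against positive and negative controls. Then I'll also test whether each antibody reverses established adhesion within an hour, since overnight inhibition may separate domains poorly.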